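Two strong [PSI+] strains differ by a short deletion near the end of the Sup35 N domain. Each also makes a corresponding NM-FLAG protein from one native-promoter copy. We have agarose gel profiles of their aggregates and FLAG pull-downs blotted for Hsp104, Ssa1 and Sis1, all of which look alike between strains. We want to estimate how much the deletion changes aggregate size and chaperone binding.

Aggregate size reflects a balance between growth and chaperone-driven fragmentation. A tracer that enters aggregates can alter this balance, so write each observed size as the tracer-free size plus a tracer effect, t. Subtraction gives:

Observed difference = tracer-free difference + (t in mutant − t in wild type).

Matching the promoter, copy number and mutation does not force the bracket to zero. With NM, it can cancel the first term, although it does not for every mutant. The existing data cannot separate the two terms.

Hence, measure the tracer-free difference first, by SDD-AGE at matched Sup35 levels. For pull-downs, tag matching full-length Sup35 between M and C. Run tagged and untagged pairs together, and require shifts of the same sign and similar size, meaning that the bracket is near zero.

Captured protein also includes soluble Sup35. Its fraction, s, is the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by that after 100°C. The aggregated share is 1 − s, so with the validated tracer:

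Binding = co-captured chaperone / [captured Sup35 × (1 − s)].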